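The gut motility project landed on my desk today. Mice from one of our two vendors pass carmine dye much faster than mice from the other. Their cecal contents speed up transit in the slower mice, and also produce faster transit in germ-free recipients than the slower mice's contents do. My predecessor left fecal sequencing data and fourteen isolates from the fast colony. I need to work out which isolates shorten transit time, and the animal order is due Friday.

A cecal transfer brings along whatever partners a bacterium needs, while a pure culture must find them in the recipient. Our transfers therefore don't tell me that slow-colony or germ-free mice will respond to single isolates. I'll order fast-colony mice, abolish their trait with an antibiotic, and add isolates back where their partners may persist.

1. I'll try vancomycin at 0.25 g/L in drinking water for two weeks. It must remove fast transit and deplete my candidates while sparing other residents. I'll sequence feces, because killing the partners could hide a driver.

2. I'll confirm that transit stays slow after withdrawal for the full assay. If no drug manages that, I'll test pools and leave-one-out mixtures in slow-colony mice, regarding single-isolate negatives as inconclusive.

3. With the drug stopped, each group gets one isolate daily for eight days. Each day I'll pellet 10 mL of a 48-hour anaerobic culture, resuspend it in 1 mL of saline, and gavage 200 µL per mouse. The dye test follows.

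4. All controls come from the fast colony. Untreated mice given saline define the full trait, and treated mice given saline define the baseline. Other treated mice get an unrelated commensal, to check specificity, or all fourteen isolates, to check that my collection can work.

5. I'll compare each group with baseline and calculate (isolate − baseline) / (untreated − baseline), where one means full restoration. I'll also sequence feces to look for a return toward the untreated community.

6. Only then will hits go into germ-free and slow-colony mice. Failure there would suggest dependence on context without canceling the hit.

The support for this design is thin, and it doesn't cleanly separate missing partners from poor engraftment. I'll check whether each hit actually colonizes before explaining any failure, and I won't assume that close relatives behave alike.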